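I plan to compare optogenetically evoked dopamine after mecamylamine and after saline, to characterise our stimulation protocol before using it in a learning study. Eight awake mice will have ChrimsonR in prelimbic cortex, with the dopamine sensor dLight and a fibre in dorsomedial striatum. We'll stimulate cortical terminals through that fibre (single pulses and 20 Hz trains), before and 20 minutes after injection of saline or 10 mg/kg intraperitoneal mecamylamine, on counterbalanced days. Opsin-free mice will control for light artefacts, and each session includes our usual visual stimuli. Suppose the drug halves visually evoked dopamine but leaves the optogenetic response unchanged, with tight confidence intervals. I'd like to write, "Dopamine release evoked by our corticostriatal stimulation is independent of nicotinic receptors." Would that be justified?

The fibre reports green fluorescence, so I need to know what could hold that steady under mecamylamine. Sensor saturation could hide a reduction, but if trains give larger signals than single pulses, the single pulses have headroom. Saline days cover bleaching and rundown, and opsin-free mice cover direct light artefacts. Those mice have no evoked cortical activity, though, so they miss any pH or blood-volume changes it causes. I'd expect these to be small or slow beside a sharp dLight transient, which the existing traces can show.

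Could nicotinic release be present and survive the drug? Cortical terminals recruit cholinergic interneurons, whose acetylcholine can fire dopamine axons through nicotinic receptors. That step has a threshold, and a synchronous optogenetic volley may exceed it comfortably, even with one pulse. Partial blockade could then leave release intact. The dose is high, which favours substantial block, but mecamylamine is a use-dependent channel blocker, and dose alone doesn't tell me how much current remains during that volley.

Does the halved visual response settle it? The drug is systemic, so it could reduce that response at the retina or midbrain, or through pupil size, blood pressure or arousal. Even if it acted in the striatum, a weaker sensory input might be easier to suppress. I therefore know that the drug did something, but not that it disabled the route I want to exclude. Tight intervals can't separate independence from insufficient block.

I wouldn't write "independent of nicotinic receptors" without showing that the same regimen abolishes comparably large dopamine responses to direct stimulation of local cholinergic interneurons. For characterising this protocol, I'd write, "Optogenetically evoked dLight responses were unchanged by systemic mecamylamine (10 mg/kg), which halved visually evoked responses."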